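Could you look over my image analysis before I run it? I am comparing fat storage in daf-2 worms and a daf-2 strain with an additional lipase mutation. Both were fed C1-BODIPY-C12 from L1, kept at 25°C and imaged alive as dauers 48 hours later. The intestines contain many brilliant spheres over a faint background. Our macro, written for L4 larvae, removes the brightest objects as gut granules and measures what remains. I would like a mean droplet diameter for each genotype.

Switch off the step that removes bright objects. It suits L4 larvae, where gut granules outshine droplets, but in newly formed daf-2 dauers most of those spheres are lipid droplets. Your macro would delete what you want to measure.

Confirm their identity before comparing genotypes:

1. Cross a glo-4 mutation, which removes gut granules, into your daf-2 background.
2. Grow that strain beside its parent, with the same dye from L1, and image both at 48 hours with identical settings. Keep timing tight, because droplet size changes during dauer entry.
3. If the spheres persist, gut granules contribute little, so measure diameters with the bright objects included. If they vanish, they were probably granules, and you should size droplets by fixed staining.

For positive evidence, check that fixed BODIPY or Oil Red O reproduces the pattern and any difference between your genotypes. Then report "C1-BODIPY-C12-labelled lipid droplets in day 0 dauers fed dye from L1". A visual comparison supports saying that most are droplets, but cannot supply a percentage.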